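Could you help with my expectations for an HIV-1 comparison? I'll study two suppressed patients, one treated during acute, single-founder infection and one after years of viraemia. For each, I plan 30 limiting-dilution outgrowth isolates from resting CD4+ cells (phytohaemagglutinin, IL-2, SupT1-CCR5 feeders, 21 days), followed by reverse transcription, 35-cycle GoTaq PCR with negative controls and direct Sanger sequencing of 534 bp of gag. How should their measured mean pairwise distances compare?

I first wonder whether the method could manufacture diversity. Both patients' isolates get the same treatment, but errors wouldn't simply cancel, since they add distance and would matter proportionally more where true diversity is near zero. So I need their size.

At roughly 3 × 10⁻⁵ mutations per base per cycle, 534 bases acquire about 0.016 changes per round of replication. Mutations accumulate over 21 days, but direct Sanger sequencing reads each well's consensus, so only very early or strongly selected changes will show. Reverse transcription and Taq errors are likewise scattered across the many templates from a positive culture and disappear into the consensus. Even one artefact per ten isolates would add only about 0.04% to the mean distance. Erasing a 1% contrast would take two or three extra changes in every isolate from the acute patient, which is implausible.

I also ask whether the wells sample both reservoirs alike. Expanded cell clones can yield identical isolates and pull down the chronic patient's mean, but one clone would have to account for nearly all 30 to remove the contrast. Wells with two founders should be uncommon at limiting dilution, and mixed peaks would reveal them in the diverse patient.

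I expect the acutely treated patient to have a much lower mean pairwise distance, with mostly identical sequences and a value of roughly 0 to 0.1%. The chronically treated patient should show roughly 1 to 2%, or five to ten differences per pair, somewhat less if clones are prominent. That gap would reflect real diversity in their inducible reservoirs.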